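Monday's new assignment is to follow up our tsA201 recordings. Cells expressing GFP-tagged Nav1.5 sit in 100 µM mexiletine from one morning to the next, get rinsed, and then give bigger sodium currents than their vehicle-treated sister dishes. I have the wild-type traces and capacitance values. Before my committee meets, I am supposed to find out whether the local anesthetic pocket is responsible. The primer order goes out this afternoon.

My reflex is F1760A, but that residue earned its reputation in acute block. Mexiletine still boosts F1760A current overnight, so I could end up ruling out the pocket by mistake. Y1767A loses the boost, so those primers come first.

I will divide each transfection, wild type included, between drug and vehicle, rinse after 24 hours, and compare treated-to-vehicle current density ratios through the construct-by-treatment interaction. A rise confined to wild type would suggest that binding is needed. Faulty folding or gating could look similar, so I will also examine untreated mutant currents.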